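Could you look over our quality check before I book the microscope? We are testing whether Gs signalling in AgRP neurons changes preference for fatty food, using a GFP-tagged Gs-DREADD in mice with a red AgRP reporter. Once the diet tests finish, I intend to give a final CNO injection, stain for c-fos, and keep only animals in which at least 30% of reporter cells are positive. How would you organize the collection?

That cutoff could label most of your successfully activated mice as failures. Gs can drive days of eating through AgRP neurons without measurably increasing c-fos, even though it phosphorylates CREB. A strong c-fos response is what you would expect from Gq.

1. Drop the c-fos exclusion rule. Judge activation by the percentage of reporter cells positive for phospho-CREB, with one value per animal.
2. Check targeting with an anti-GFP antibody, since a functional amount of receptor may not visibly fluoresce.
3. Inject freely fed mice early in the light phase with CNO at 1 mg/kg intraperitoneally, and perfuse after two hours. Run receptor-plus-saline and reporter-only-plus-CNO groups alongside them.
4. Fast a separate group for 20 hours to show that the phospho-CREB stain works.
5. Pilot the phospho-CREB difference (Δ) and between-animal standard deviation (σ). Allow roughly 16(σ/Δ)² + 1 animals per group for 80% power in a two-sided 5% test.

Few conditions have been examined, and your expression level or timing might produce some c-fos. Keep it as a secondary stain to find out.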